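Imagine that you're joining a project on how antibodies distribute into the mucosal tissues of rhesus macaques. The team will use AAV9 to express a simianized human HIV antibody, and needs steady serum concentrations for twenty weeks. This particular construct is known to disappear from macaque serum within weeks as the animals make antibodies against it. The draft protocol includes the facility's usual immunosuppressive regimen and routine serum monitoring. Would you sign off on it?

Keep the immunosuppression and go ahead with the protocol. I want you to see why that is the right call, because there are occasions when I would question those drugs.

Suppose someone brought me an untried mouse antibody and prescribed immunosuppression purely because of its species of origin. That would be premature. Mouse variable domains on rhesus IgG1 can sometimes be expressed for months unaided, so I would have them try the simple construct in a few animals first.

Now look at what our team knows. Their antibody is a simianized human one, a kind whose expression is often abolished by anti-drug antibodies. More to the point, this very construct is already known to fail that way in macaques. They are responding to an established problem with their own molecule. Dosing more animals without cover would spend monkeys on a question that has been answered, and the behavior of an unrelated mouse antibody cannot overturn that answer.

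So you sign. Give the regimen as written, collect the routine serum samples, and get on with the tissue measurements.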